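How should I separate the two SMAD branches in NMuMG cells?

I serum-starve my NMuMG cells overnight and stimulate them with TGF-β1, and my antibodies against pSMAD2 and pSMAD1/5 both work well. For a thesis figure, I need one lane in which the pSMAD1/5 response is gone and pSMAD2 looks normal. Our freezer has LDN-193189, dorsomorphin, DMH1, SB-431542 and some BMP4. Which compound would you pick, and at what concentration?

Put 0.125–0.25 µM SB-431542 in the same well as 1 µM LDN-193189. That SB concentration is deliberately 40 to 80 times below the familiar 10 µM, which would wipe out pSMAD2 too.

Most people would reach for LDN alone, since it kills the BMP4 response. With TGF-β, though, you should expect a fainter band that is still plainly there. Dorsomorphin also leaves one. A reasonable guess, still unproven, is that inhibited ACVR1 keeps bringing SMAD1/5 to its partner TGFBR1, which phosphorylates it inefficiently. Happily, pSMAD1/5 gives way to SB more readily than pSMAD2 does, so a small dose finishes the job. You can substitute 1 µM DMH1 for LDN in the mixture.

Before making the figure, do a quick time course and pick the pSMAD1/5 maximum, typically about an hour. Lyse too late and even your vehicle lane may look inhibited.

Then load these conditions:

- Leave one well unstimulated.
- Give TGF-β with vehicle, LDN only, low SB only, LDN plus each trial SB dose, and 10 µM SB.
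- Give BMP4 with and without LDN, so you know a leftover band is not due to a dead aliquot.

Probe for both phospho-SMADs and normalize to your loading control. The share of each response that survives is (inhibited − unstimulated) / (TGF-β alone − unstimulated). You want the least SB that takes pSMAD1/5 down to background in the mixture while barely touching pSMAD2. Do measure this, as the leftover signal is only described qualitatively and the doses rest on a handful of mammary lines.

Back it up with qPCR. Id1 and Id3 should lose most of their induction, and Junb should keep its own. If Junb drops, cut the SB.

Don't use cell shape as proof, because LDN alone can inhibit epithelial-to-mesenchymal transition despite residual phosphorylation. For functional claims, try to delete Smad1 and Smad5, since incomplete knockdown can mislead you.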